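Saline flushed through a mouse's lungs brings out immune cells, which toxicologists count to rank inhaled fibres. Long mineral fibres can give modest counts despite severe damage, possibly because congested tissue releases few cells. A harmful fibre then looks mild. The general point is that a collected fluid represents only what entered it.

**Exercise**

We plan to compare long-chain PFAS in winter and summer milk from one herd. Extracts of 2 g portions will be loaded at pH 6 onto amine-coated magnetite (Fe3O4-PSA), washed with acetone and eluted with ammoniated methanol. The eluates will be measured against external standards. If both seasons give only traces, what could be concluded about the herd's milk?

**Solution**

Only one of several places where the target could end up is examined. Anything that goes elsewhere lowers the total, and can conceal differences between groups.

The basic eluate is our lung washing, and the unexamined acetone is the tissue. The cells may be missed because they stay put, whereas the PFAS leave too early. Both seasons will read low, so traces establish neither clean milk nor the absence of a seasonal change.

The analogy cannot tell you which solvent moves PFAS. You have to know that plain acetone elutes the long-chain acids from Fe3O4-PSA in 30 seconds, although a weak anion-exchange cartridge would retain them through an organic wash. The later eluate probably holds just the leftovers.

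Add labelled standards to the milk, and freeze and filter out fat before loading. Elute by sonicating in 2 mL of acetone, and submit that liquid in polypropylene with no fluoropolymer in the caps.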